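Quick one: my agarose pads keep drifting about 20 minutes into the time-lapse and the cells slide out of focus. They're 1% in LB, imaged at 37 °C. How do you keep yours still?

The likeliest cause is the pad shrinking as it dries, so I'd go to 1.5% agarose and seal it in. Cast it between two slides inside a Gene Frame, let the cell spot dry until no liquid is visible, then press the coverslip onto the adhesive. VALAP around the edges also works. Cut the pad into strips a few millimetres wide so the cells have an air supply.

If it still moves, the pattern tells you why:

- Drift that continues, with the pad edges retreating, means it is still drying. Check the seal, or use a lidded glass-bottomed dish with damp tissue inside.
- Focus drift that gradually settles is usually thermal. Warm the enclosure and objective for at least two hours, and leave the mounted slide there for 15 to 20 minutes before starting.
- Cells moving independently of each other mean the surface is too wet. Load only 0.5 to 1 µl and dry it a few minutes longer.

To separate pad from microscope, image beads dried onto a coverslip for half an hour. If those drift too, look at temperature and the slide clamps. Use hardware autofocus if you have it, or take three to five planes 0.5 µm apart. Small sideways shifts can be corrected afterwards with StackReg in Fiji.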